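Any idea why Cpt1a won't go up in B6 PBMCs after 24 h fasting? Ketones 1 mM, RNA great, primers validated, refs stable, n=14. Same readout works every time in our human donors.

Most likely your fast worked and the marker doesn't transfer. The PPARα targets that rise in human PBMCs are unreliable in mouse PBMCs at 24 hours: Cpt1a and Slc25a20 can stay flat, and Plin2 can fall. Run Srebf1, Insig1 and Scd1 on your existing cDNA instead. All three should drop, because falling insulin represses the SREBP-1 lipid synthesis pathway. This may not hold in every lab, so confirm it across your group before switching. Add Pdk4, Plin2, Slc25a20 and Fkbp5 for comparison. If only Fkbp5 moves, you may mainly be seeing the corticosterone response.

If the SREBP-1 genes are also flat, check that fed expression is high enough to measure a fall and that your controls are really fed. Mice eat mostly at night, so controls bled in the afternoon may be partly fasted. Check their ketones, and compare your fasted group with mice sampled late in the dark phase or refed for four to six hours.

You may also be comparing different cell mixtures. A 24 hour fast is far more severe for a mouse than for a person, and it sends many circulating monocytes and lymphocytes to the marrow, which could mask a change within a cell type. Stain fed and fasted samples for CD19, CD3, CD11b, Ly6C and Ly6G. If the proportions shift, repeat the qPCR in bead-purified B or T cells.

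More animals are unlikely to help. If you need Cpt1a itself, try 6, 12 and 16 hours in case it peaks earlier, with liver as a positive control. Otherwise, switch to the markers that respond.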